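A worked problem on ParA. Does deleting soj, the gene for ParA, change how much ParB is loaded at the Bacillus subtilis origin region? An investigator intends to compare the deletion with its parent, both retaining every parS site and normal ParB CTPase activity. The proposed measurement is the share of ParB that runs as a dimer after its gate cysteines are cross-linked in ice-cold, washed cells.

Use ChIP-qPCR for this comparison. In chilled B. subtilis, normal ParB gives a barely detectable gate dimer even when well localized, so two faint bands would say nothing about loading. Blocking hydrolysis does not help, because the resulting strong dimers largely persist without strong parS sites. Immunoprecipitate untagged ParB from both strains with anti-ParB serum, and measure parS, flanking DNA and a distant locus. Confirm the pattern by imaging foci, and check ChIP-seq peak widths before comparing totals. Judge the deletion's effect by the change in local enrichment.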